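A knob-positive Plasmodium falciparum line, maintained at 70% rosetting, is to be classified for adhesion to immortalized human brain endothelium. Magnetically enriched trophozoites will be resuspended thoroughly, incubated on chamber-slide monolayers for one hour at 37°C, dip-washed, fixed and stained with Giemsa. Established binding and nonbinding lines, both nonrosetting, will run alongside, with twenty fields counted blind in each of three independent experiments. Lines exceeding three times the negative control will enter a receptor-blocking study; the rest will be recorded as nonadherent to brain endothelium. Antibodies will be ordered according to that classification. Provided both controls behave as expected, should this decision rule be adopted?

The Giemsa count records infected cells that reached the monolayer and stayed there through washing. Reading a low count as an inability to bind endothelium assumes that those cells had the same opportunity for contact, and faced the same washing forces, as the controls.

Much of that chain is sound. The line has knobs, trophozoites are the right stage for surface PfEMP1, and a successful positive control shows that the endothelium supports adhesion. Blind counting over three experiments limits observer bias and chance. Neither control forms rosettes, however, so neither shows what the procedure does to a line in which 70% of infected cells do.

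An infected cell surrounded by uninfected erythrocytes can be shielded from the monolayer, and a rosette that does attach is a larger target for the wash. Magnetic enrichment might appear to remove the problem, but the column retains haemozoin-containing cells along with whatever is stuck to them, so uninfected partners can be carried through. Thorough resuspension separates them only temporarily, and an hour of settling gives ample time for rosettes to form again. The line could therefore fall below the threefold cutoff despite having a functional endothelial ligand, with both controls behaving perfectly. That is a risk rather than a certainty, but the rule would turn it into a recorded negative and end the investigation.

Would a purer preparation remove the risk? That is beyond what argument can decide. It has been observed experimentally that mature rosetting parasites can aggregate with one another once purified, and that heparin used to disperse them can also inhibit adhesion. Binding can instead emerge when parasites settle as rings, before PfEMP1 appears, and unbound cells are later removed by gravity. Support comes from few lines and laboratories have had mixed results, so a side-by-side comparison is needed here.

The rule should not be adopted as written. Before recording a negative, run the one-hour assay beside an overnight coculture, taking both controls through each. Conditions established by trial are unpurified, synchronized rings at 5% parasitaemia and 1% haematocrit in heparin-free endothelial medium, 500 µL per well of an eight-well slide, at 37°C in 5% CO₂ until they are pigmented trophozoites. Replace dipping with 30 minutes inverted on supports in warm, bicarbonate-free RPMI. If the line exceeds three times its matched negative control in either format, it should enter the blocking study.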